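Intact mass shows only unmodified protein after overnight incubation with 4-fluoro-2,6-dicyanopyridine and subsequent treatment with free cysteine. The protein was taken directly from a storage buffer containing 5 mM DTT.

The DTT most likely consumed the reagent. Fluorodicyanopyridine reacts with thiols, and 5 mM DTT supplies 10 mM of them, far more than your protein does. With no pyridine attached, the free cysteine had nothing to build on.

Desalt the freshly reduced protein into degassed, thiol-free buffer, such as 50 mM HEPES at pH 7.5, using two passes if you use spin columns. Immediately add fresh reagent from a dry DMSO stock to about 5 to 10 mM, keeping the solvent at or below 5%, and leave it overnight at room temperature. Your unmodified sample can be reused after reduction and desalting.

This time, check the mass before adding cysteine, looking for a gain of 127 Da. Then remove excess reagent and add fresh, neutralised cysteine at 0.5 M with 300 mM NaCl and 10 mM TCEP for 30 minutes. This step is slow without both the salt and the concentrated cysteine. Each condensation adds 104 Da, making the finished tag 335 Da in total.

That intermediate mass also separates the remaining possibilities. If nothing attaches without DTT, run an Ellman's assay or a quick maleimide labelling on desalted protein. Little reaction means that the cysteine is oxidised or buried, so reduce it again and, failing that, choose a more exposed site. If the thiol is reactive, suspect hydrolysed reagent and make a new stock from dry solid, trying pH 8 as well. If the adduct forms but disappears during cysteine treatment, free thiol is probably displacing it, so shorten that step, lower the cysteine concentration and follow it by MS. Below about 100 mM, the tag tends to stay half built.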